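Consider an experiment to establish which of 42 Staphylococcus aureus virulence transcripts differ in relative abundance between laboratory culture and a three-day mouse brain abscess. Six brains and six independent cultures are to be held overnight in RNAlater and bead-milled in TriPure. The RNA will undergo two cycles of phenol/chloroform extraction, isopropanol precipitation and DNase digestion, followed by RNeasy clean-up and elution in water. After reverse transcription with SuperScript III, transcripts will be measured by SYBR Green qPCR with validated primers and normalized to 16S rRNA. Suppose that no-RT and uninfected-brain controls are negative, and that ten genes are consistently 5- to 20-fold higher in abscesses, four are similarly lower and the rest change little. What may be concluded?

I first wonder what travels with the RNA. Brain lipid, haem, phenol, guanidinium and alcohol can all inhibit the enzymes, and negative controls would not reveal that. However, repeated extraction and precipitation followed by a column should leave little behind. General inhibition would also affect 16S and be partly normalized away. To explain these results, it would have to shift particular assays by roughly two to four cycles in both directions while sparing 28 others, which is unlikely.

RNAlater deserves more thought, because it reaches cultured bacteria quickly but enters a brain slowly. Bacteria in the abscess could meanwhile lose short-lived transcripts or respond to salt and cooling. Wholesale decay would lower most targets against stable 16S, and that is not the pattern. Selective changes remain possible, especially among the four decreases, but prompt chilling would limit new transcription, making ten large artificial increases less likely. A snap-frozen abscess would settle any gene on which much depends.

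I also consider whether ribosome content differs between the conditions. It may, but that would move every ratio together, and most barely move. It cannot explain why fourteen separate from the rest.

I would conclude that, relative to 16S rRNA, ten transcripts are enriched and four depleted in three-day abscesses compared with this culture condition, with little difference in the other 28. These are population averages of relative abundance, and they do not establish copies per cell, protein levels or a requirement for those genes in disease.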